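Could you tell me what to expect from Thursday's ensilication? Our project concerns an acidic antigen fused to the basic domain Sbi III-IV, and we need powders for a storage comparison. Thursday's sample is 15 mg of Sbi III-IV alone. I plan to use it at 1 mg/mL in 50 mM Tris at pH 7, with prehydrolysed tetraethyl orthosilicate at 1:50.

You should get a filterable powder containing your protein. Tris can yield almost nothing with an acidic antigen or its near-neutral fusion, and that is when 50 mM glycine at pH 7.4 is called for. Thursday's sample is just the basic partner, which is captured in Tris and released intact.

Allow an hour for the reaction, make sure a 0.7 µm filter holds the particles, and collect them while running the usual protein assay on the filtrate. Dry the solid for 24–48 hours. Go ahead with Tris for this batch.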